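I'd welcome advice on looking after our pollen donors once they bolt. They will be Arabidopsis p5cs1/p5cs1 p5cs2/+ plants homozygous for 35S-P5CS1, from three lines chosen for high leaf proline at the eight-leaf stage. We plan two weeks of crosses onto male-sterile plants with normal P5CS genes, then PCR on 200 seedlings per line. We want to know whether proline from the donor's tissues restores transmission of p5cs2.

Accidental selfing would normally be the first concern in a transmission test, but your mothers are male-sterile.

What catches my eye is that the donors qualify at one age and do their work at another. An early measurement can't guarantee a later state, and if the intended difference has vanished meanwhile, the experiment leans toward finding no effect.

Your construct is prone to this. Its expression can dwindle around flowering, apparently through silencing, until proline is no higher than in the untransformed mutant. You might genotype 600 seedlings, find under 1% transmission, and decide that extra proline is useless when there was none. Replacing the faded lines is no sure escape, since every line may fade.

I would give them mild salt, odd as that sounds for pollen donors. It can raise floral proline to about the unstressed wild-type level without evidently adding to the defects. This is one group's observation, with no established explanation, so build in the checks.

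Dissolve 5.84 g NaCl per liter, which is 100 mM, and water with it twice a week from the onset of flowering through the final cross. Raise wild type, untransformed mutants and transgenics both ways, and weaken the solution if salted wild-type pollen looks abnormal. Measure proline in three or more inflorescence samples per group, looking for salted transgenics to stand clearly above salted mutants and close to unstressed wild type. Then take your pollen from flowers that developed under the treatment.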